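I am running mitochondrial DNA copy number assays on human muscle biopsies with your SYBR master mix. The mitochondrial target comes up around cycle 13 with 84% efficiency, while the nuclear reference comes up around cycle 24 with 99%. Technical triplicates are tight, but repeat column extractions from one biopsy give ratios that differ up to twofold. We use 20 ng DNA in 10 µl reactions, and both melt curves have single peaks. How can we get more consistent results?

The twofold spread most likely comes from extraction, because columns recover mitochondrial and nuclear DNA unequally, especially from incompletely digested muscle. Your mitochondrial reaction is probably also too concentrated, as a signal at cycle 13 can distort baseline correction.

Check the assay first, since that costs no tissue. Run two discordant extracts through five fivefold dilutions with both primer pairs, ending the baseline before amplification begins. If the ratios converge on dilution, the problem is input or inhibition, and about 1 to 2 ng per reaction should help. That puts your targets near cycles 17 and 28. If efficiency stays around 84% without the top standard, try an annealing gradient and 200 to 400 nM primers, then redesign if needed, checking against nuclear mitochondrial pseudogenes.

If the extracts still disagree, digest 10 to 20 mg of muscle with proteinase K at 56 °C until completely dissolved, overnight if necessary. Should columns remain variable, switch all samples to salting out or phenol-chloroform extraction. Separate pieces of a biopsy also differ in fibre type, fat and connective tissue, so trim and powder the frozen tissue before dividing it. Splitting one lysate across two columns will distinguish recovery from sampling.

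For the study itself, use efficiency-corrected ratios, duplicate extractions where tissue allows, and the same calibrator DNA on every plate.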